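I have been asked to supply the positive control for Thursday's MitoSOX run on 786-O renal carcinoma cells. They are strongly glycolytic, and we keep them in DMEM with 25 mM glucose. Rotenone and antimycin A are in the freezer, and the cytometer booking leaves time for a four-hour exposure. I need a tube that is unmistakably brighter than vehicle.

The medium is my main decision. Cells living on glucose may hardly respond to these drugs, and a higher dose is unlikely to help. Starvation alone should do little too, so I need both together.

I'll rinse twice with PBS, then apply 0.5 µM rotenone and 100 µM antimycin (also trying 1–10 µM) in glucose-free DMEM with dialyzed serum for the four hours. Not every lab sees this dependence, so I'll run drugs and vehicle in both media and compare live-cell medians before trusting the control.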